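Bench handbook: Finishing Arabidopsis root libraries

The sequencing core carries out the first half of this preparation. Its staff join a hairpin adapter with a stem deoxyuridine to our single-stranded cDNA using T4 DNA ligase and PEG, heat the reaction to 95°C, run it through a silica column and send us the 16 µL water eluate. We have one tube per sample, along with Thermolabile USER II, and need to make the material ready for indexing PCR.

1. Use the eluate as supplied. USER II cuts ligated hairpins poorly while they remain in heated ligase/PEG mixture, but the core's column has already removed that mixture. Repeating the purification now would only waste cDNA.
2. Add 2 µL of 10× CutSmart and 2 µL of enzyme (1 U/µL), which gives a 20 µL digest in fresh buffer.
3. Hold at 37°C for 15 minutes to open the hairpins for amplification.
4. Do the usual column cleanup before PCR, because the released adapter fragments can form dimers with primers.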